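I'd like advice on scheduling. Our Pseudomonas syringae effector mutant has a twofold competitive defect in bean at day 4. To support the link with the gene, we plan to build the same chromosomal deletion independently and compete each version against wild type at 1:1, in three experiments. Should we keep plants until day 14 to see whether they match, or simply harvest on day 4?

You would be scoring a new strain on an existing strain's schedule, which can turn a delayed response into an apparent absence. For that to happen, though, you must be waiting for a different process from the one that set the schedule. Plasmid complementation is such a case: rescue can lag until about day 14, so an early harvest can condemn a working construct.

Neither of your strains has a gene added back. Both carry the same deletion, and you are looking for the very defect that is known to show by day 4. If the new strain lacks it then, that is a real discrepancy.

Harvest on day 4, with at least three replicates per experiment. Divide each leaf ratio by its inoculum ratio, and compare the log indices with confidence intervals.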